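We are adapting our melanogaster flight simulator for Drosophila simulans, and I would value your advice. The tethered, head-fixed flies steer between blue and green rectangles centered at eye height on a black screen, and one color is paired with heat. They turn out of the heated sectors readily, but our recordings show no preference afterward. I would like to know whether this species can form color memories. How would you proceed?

Move the rectangles up before judging the species. In melanogaster, eye-level patterns on black can give almost no memory despite intact discrimination and heat avoidance. Center yours at +20°, which is 0.364 times the arena radius above the eye, and level each head, since upward pitch undoes the shift. That angle is only a starting guess for simulans. Try −20° to +30° in 10° steps with separate flies, choose by heat-off (safe time − punished time)/total time, and confirm the best height in new animals.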